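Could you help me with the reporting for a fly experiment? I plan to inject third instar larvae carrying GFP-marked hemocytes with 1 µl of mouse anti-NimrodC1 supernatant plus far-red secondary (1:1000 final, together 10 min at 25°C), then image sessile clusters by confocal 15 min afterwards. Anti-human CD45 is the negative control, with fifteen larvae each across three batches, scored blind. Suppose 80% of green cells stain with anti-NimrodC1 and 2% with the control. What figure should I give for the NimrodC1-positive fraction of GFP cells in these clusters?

Anti-NimrodC1 recognises an extracellular part of a plasmatocyte membrane protein, so it can label living cells directly from the hemolymph, without fixation or permeabilisation. The primary's antigen-binding sites determine which cells are recognised, while the secondary binds mainly to its constant regions and supplies the fluorescence.

Since you are combining the two before injection, it is reasonable to ask whether the resulting complexes might label different cells. Premixing can affect brightness, but it does not give the primary a new specificity. To inflate your count appreciably, the complexes would have to stick to, or be engulfed by, hemocytes regardless of NimrodC1. Your anti-CD45 mixture has the same opportunity to do that and labels only 2%. A large loss of binding is also hard to square with four cells in five staining, as expected for clusters made up mostly of plasmatocytes. The premixing gives you no reason to adjust the result.

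**Report about 80% of GFP-positive cells in the sessile clusters as NimrodC1-positive, with the 2% control value alongside.** Correcting for background gives (80 − 2)/(100 − 2), or 79.6%, which rounds to the same figure. Calculate the percentage for each larva, then give the mean and its standard deviation or confidence interval, with n = 15 larvae per group across three batches. In the legend, state the number of cells counted and that scoring was blind.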